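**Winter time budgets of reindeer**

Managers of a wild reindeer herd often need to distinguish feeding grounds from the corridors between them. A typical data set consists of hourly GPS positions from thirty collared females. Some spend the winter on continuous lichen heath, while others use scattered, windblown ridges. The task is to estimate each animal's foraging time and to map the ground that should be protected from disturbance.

A reindeer can seek food within one lichen patch or meander among several. A pooled hidden Markov model offering only search and transit must divide that meandering between them. Animals that meander most lose the most search time, and their feeding grounds may be mapped as corridors. Because the loss is uneven, scaling up every budget cannot fix it.

Fit a second pooled model with focused search, broad search and transit, ordered by increasing step length and straightness. In both models, fix known rest and unreliable positions as separate states, use gamma steps and zero-mean wrapped Cauchy angles, and try about 25 sets of starting values.

Then view the distributions and decoded maps side by side. Accept the extra state if winding stretches leave transit, so that it contains only brisk, directed walking. Look also for transitions into and out of focused search by way of broad search. If the new state is scattered incoherently, retain two, even if BIC prefers three.

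Give each female's focused, broad and total search, and recheck the contrast between heath and ridges. Broad search may include slow travel through snow, so confirming feeding requires collar video or accelerometers.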